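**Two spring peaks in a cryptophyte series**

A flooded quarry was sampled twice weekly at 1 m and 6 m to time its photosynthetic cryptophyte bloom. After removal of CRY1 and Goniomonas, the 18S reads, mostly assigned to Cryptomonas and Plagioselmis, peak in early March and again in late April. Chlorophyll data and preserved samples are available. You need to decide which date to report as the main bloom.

**Possible cause:** Either peak could include many cryptophytes that have no visible chloroplast. Such cells appear to be classified with photosynthetic relatives, so deleting the recognized heterotrophs leaves them in the table.

**Remedy:** Choose the date from a curve of plastid-bearing cells. The microscopy is required even if the reads look convincing.

1. Locate the cells matching each DNA sample. You need a Lugol's aliquot and material fixed with Lugol, formaldehyde and thiosulfate, filtered onto 0.8 µm membranes within 24 hours and frozen.
2. Settle the Lugol's aliquot, then count and measure cryptophytes with chloroplasts. Biovolume is the sum over taxa of cell concentration × mean cell volume.
3. Apply CARD-FISH, a signal-amplified fluorescent hybridization, to the membranes. Use a general probe such as CryptoB on one piece and a CRY1 probe on another, checking the specificity of both.
4. Stain with DAPI and record whether each positive cell shows chloroplast autofluorescence. Process known phototrophs alongside, so that faded pigment is not mistaken for absence.
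5. Multiply the plastidic positives' share of all DAPI-stained eukaryotes by total eukaryotes per milliliter. Do likewise for aplastidic positives, and deduct CRY1 to estimate the other heterotrophs.
6. Graph plastidic cells or biovolume for 1 m and 6 m separately, and report those maxima. Give aplastidic cells and reads their own lines.
7. Check the timing and relative heights against chlorophyll-a, or cryptophyte-specific pigments if possible. A read peak unsupported by plastids or pigment points toward heterotrophs, but may also reflect gene copy number or changes in other organisms.

**If the samples are unusable:** Seek monitoring counts. Failing that, present the reads as plastidic and aplastidic cryptophytes combined. Do not apply a constant discount, because the mixture changes during the season.

**Confidence:** This explanation rests on limited observations with a broad probe, without sequences from individual cells. Step 5 tests whether it is plausible in your quarry.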